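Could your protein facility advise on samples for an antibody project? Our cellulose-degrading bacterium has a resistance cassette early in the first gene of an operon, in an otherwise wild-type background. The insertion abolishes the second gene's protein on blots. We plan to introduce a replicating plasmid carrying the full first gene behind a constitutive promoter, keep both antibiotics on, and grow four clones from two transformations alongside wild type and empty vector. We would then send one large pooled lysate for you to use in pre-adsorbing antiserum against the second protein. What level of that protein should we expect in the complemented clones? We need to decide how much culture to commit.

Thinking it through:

What does the lysate need to do? It must soak up unwanted antibodies while containing none of the second protein. So I need to know why that protein vanished, and whether it could return.

The likeliest cause is polarity, with the cassette blocking expression downstream. Supplying the first gene from a plasmid would not repair that. Could the first protein instead stabilize the second? It could, and then all complemented clones should recover it. Your blots would show that readily. Plasmid loss worries me little under selection.

But am I right to assume the plasmid stays separate from the chromosome? The host presumably recombines normally. The cassette sits early, so most of the first gene lies downstream of it and matches the plasmid. A single crossover there would put the constitutive promoter and an intact first gene directly ahead of the second gene. That would bypass the block.

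Would the two antibiotics prevent this? No, because the integrant keeps both markers. Would the empty vector reveal it? No, because it lacks the shared sequence. Four clones might expose an early event, but recombinants could also arise during scale-up. Growth on cellulose could favor them. Pooling would then spread antigen from one culture through the whole preparation and remove some of the antibodies you want.

So I expect little or no second protein while the plasmid stays separate, but possibly substantial amounts in some clones. I am confident that this route exists, though I cannot predict its frequency. I would not commit any bulk culture to the complemented clones. Grow the insertion mutant, with or without empty vector, and size that culture from a small adsorption trial. Blot the final batch against wild type before sending it.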